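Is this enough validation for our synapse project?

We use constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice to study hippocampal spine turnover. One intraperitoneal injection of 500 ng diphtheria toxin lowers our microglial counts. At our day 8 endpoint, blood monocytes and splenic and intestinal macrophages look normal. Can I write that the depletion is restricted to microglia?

Not yet, because you have probably also removed lung interstitial macrophages. They express both of your drivers in adulthood and disappear at approximately a tenth of a dose that lowers microglia. Your three peripheral tissues cannot reveal that.

Look up both genes in a body-wide expression atlas and let their overlap determine what you collect, with lung included. Then compare single doses of 0, 50, about 150 and 500 ng per mouse, alongside injected littermates without the receptor. Take brain and peripheral organs on days 1, 3 and 7, plus your endpoint. The early samples matter because low-dose lung depletion can be fully repaired within a week.

Obtain absolute counts of CD11b-positive, F4/80-positive, CD64-positive interstitial cells after excluding CD11c-high alveolar macrophages, which would swamp the change.

If no dose is selective, report that and measure spines in a low-dose group too, over a period with verified lung loss and intact microglia. A spine change there would argue against microglial loss being the only cause. Treat the dose gap as a rough guide until you have your own counts.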